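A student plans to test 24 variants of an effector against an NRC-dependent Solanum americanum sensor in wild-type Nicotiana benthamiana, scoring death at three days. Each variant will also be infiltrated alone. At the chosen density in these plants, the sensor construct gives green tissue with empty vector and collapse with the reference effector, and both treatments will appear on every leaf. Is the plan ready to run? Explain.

Model answer: A variant could be toxic in itself, but infiltrating each alone will reveal that.

The design also makes an imported receptor signal through its host's proteins. Partners that did not evolve together can sometimes fire without a stimulus. When a foreign sensor activates N. benthamiana's NRC helpers in this way, every variant appears recognised, sometimes even with a weaker promoter. Such a sensor needs nrc2/3/4 knockout plants and a co-delivered donor-species NRC that stays quiet with it.

That failure, however, requires the sensor to kill without an effector, and this one leaves tissue green with empty vector. Its response to the reference effector shows that the resident helpers also work with it. The plan is therefore ready. The student should use wild-type plants, and count a variant as recognised when it kills with the sensor but not alone.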